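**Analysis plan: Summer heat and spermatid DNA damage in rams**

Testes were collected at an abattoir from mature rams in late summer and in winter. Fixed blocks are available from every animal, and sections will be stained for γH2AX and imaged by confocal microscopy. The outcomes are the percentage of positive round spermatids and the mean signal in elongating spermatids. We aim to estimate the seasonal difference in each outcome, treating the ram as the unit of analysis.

**Scoring region.** Nuclear outlines alone could include antibody bound to the acrosome, which no-primary and sex-body controls cannot expose. Such cross-reactivity is only suspected in mice, where round spermatid findings vary between laboratories. We will therefore survey each stage in normal ram tissue co-stained with peanut agglutinin (about 5 µg/mL), using separated fluorophores, sequential acquisition and single-stain controls. Only at stages where γH2AX tracks the lectin will we subtract the acrosome, dilated by measured blur, from the DAPI mask.

**Measurements.** We will read individual planes, about 0.3 µm apart, and orthogonal views. A positive round spermatid requires a focus within the region, provisionally twice nucleoplasmic background across two planes, with calibration on untreated and irradiated tissue. Cells with inseparable signals will be unscorable. Because elongation generates genuine γH2AX, mean background-subtracted intensities will be compared within matched steps.

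**Sensitivity and confirmation.** Any masked analysis will be repeated without masking and with a broader margin, reporting excluded volume and unscorable cells by season. Differences lost on masking will be considered possibly acrosomal. Any that remain will require a second γH2AX antibody and TUNEL.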